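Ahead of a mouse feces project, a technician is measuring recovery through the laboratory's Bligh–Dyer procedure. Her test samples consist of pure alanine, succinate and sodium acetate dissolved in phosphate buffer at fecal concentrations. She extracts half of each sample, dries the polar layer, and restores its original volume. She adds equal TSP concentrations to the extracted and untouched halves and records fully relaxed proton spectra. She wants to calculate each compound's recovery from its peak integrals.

A fully relaxed signal has area kNc, where k is the instrument response, N the number of contributing protons, and c the concentration. Integrating across width w with mean background height b gives I = kNc + bw.

In actual fecal extracts, b can be substantial and variable at 1–5 ppm, probably because macromolecules remain. That calls for ultrafiltration or local-minimum subtraction tuned against filtered aliquots. These samples, however, contain only pure small molecules and buffer. They have no source of that background, so routine phasing and baseline adjustment leave b effectively zero, and ordinary integration is appropriate.

TSP has nine equivalent protons, giving I(TSP) = 9k × c(TSP). Dividing eliminates k:

c = c(TSP) × [I/I(TSP)] × 9/N.

She should use N = 3 for alanine near 1.48 ppm, N = 3 for acetate near 1.92 ppm, and N = 4 for succinate near 2.41 ppm. Because the volumes match, percentage recovery is 100 × c(extracted)/c(untouched). She can report any reproducible shortfall as loss during preparation, such as partitioning or drying.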